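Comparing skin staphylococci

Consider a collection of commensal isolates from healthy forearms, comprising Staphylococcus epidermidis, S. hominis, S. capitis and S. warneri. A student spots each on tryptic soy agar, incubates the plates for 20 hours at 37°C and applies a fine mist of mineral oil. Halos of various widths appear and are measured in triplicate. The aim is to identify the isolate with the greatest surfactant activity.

The isolates belong to different species and can therefore be expected to make different phenol-soluble modulins. Halos may suffice among strains secreting identical molecules, but here they also reward whichever peptides travel farthest. A colony with a modest halo can yield the most active extract. Poor solubility is the likely explanation, although it is unconfirmed and the frequency of misranking is unknown.

Every isolate should therefore be measured in two ways. Duplicate plates are grown together, and only one is misted. Each colony on the other is scraped into 500 µL of sterile water and vortexed for 10 seconds. A 20 µL portion is set on flat Parafilm and photographed one minute later, with water and 1% SDS as controls. Drop diameter increases with activity.

The two rankings are then compared across at least three independent cultures. If they agree, a single order is justified. If they differ, the isolates concerned are retested and both values are reported. The drop describes activity recoverable from the colony, and the halo describes reach over the surface. Neither measures peptide concentration.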